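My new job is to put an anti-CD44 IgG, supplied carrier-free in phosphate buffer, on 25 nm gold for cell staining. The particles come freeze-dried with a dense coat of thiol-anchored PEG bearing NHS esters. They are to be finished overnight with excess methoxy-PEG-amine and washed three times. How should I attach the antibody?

The familiar worry is interference from Tris or albumin in the stock, but mine contains neither. What makes me pause is the long soak in a second, abundant reagent that wants the same sites. A latecomer can take over if the first occupant is held reversibly. That is probably how excess PEG-thiol can strip adsorbed antibody from citrate gold, where a sulfur-terminated linker saves about half. Accounts conflict, so with that recipe I would check what remained.

But nothing here relies on adsorption. The antibody's lysines will form amide bonds to PEG that is already anchored, and PEG-amine can only cap leftover esters. It cannot exchange with an amide under these conditions.

I can therefore use the ordinary method. I will reconstitute the particles directly with unmodified IgG in amine-free buffer near pH 8, at the supplier's recommended ratio, allow two hours, and then cap and wash as specified.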